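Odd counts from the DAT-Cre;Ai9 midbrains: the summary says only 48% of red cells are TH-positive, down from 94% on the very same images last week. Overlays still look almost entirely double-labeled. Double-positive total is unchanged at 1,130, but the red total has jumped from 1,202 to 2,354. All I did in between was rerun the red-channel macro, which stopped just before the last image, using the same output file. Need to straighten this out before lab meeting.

The rerun almost certainly appended its results to the existing file, so red cells were counted twice for every image except the last. The numbers fit: two complete runs would give 2,404, and 2,354 is 50 short of that, which should be the last image's count. The double-positive total stayed put because only the red macro was rerun. The correct result should still be 1,130 of 1,202, or 94%.

To confirm and fix it:

- Copy the output file, then sort by image name. Every image should have two sets of entries except the last, which should have one set totaling 50 cells.
- Remove the second run's block from the unsorted copy, or rerun all images into a new, empty file. Avoid deduplicating on counts alone, since different images can share a value.
- Point the summary at the clean data and check that the red total returns to 1,202.

If the file has no repeats, check whether the summary reads both an old and a new table. If the macro stalls again, open the last image by itself and check the loop limit.

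For future runs, have the macro clear its Results and Summary tables and write to a timestamped filename. Once the duplicates are confirmed, last week's figure is fine for lab meeting.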